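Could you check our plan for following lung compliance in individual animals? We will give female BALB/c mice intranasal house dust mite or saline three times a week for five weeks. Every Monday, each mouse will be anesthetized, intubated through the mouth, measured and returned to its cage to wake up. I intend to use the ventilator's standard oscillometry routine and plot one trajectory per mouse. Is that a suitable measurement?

Yes. Your mice have to wake up after every session, and that settles the choice.

Oscillometry falls short when the aim is to detect the dust mite compliance deficit at a terminal endpoint. In female BALB/c mice one to three days after repeated exposure, with no bronchoconstrictor, it gives nearly normal compliance. Partial pressure–volume loops from air-filled lungs show a slight fall, while full-range loops from degassed lungs show a fall of about a third. However, degassing by oxygen absorption is terminal, so it cannot supply weekly values from the same animal.

At each session, give the customary deep inflations and then apply the small oscillations. Keep the ventilator settings, the inflation sequence and the interval since the last dose constant. Volume and inflation history both affect compliance, and the timing needs to be comparable from week to week.

The two groups' trajectories may lie close together. That would describe mechanics at ordinary breathing volumes after deep inflations, without ruling out a full-range deficit. Go ahead with your Monday sessions, and label the plots "compliance by oscillometry."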